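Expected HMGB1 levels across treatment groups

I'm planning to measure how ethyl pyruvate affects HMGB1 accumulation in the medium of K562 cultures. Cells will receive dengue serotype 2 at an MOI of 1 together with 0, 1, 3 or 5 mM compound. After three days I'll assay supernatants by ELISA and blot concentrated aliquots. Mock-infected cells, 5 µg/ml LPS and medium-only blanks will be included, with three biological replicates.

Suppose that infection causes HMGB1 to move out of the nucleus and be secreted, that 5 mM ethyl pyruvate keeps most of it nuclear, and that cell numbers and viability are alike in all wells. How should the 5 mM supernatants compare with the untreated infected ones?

Ethyl pyruvate goes in at the same time as the virus and stays for three days, long enough to influence several rounds of replication. It could therefore keep HMGB1 in the nucleus either by acting on the export process or by weakening the infection that triggers export.

For that to change the predicted comparison, the two routes would have to push extracellular HMGB1 in different directions, and they do not. Less infection means less stimulus for release, while blocked export means less release for a given stimulus. You have also specified that most of the protein stays nuclear at 5 mM, and protein held there is unavailable for secretion whatever the reason. The distinction bears on how the compound works, but the expected supernatant result is the same. With cell numbers and viability matched, neither fewer secreting cells nor extra leakage from dead ones will distort it.

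The 5 mM supernatants should contain clearly less HMGB1 than the untreated infected ones. Expect a lower ELISA concentration and a weaker band at roughly 25–30 kDa when equal starting volumes are concentrated and loaded alike. The level should move toward that of the mock-infected cells, although it may remain somewhat above it because retention is incomplete. It need not fall to the medium-only blank, since even healthy cultures release a little HMGB1 over three days through normal cell turnover.

If the response is graded, the 1 and 3 mM groups will lie between the untreated and 5 mM groups, though the information given does not fix the size of any reduction. The medium blank lets you subtract any contribution from serum, and the LPS wells provide a comparison with a nonviral stimulus. Across the three replicates, the pattern to expect is high extracellular HMGB1 with infection alone and substantially less with 5 mM ethyl pyruvate.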